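Substances that cluster can yield less signal or activity as their concentration increases.

Consider a slowly disintegrating gel film loaded with nanoparticles of a poorly soluble drug. Packing in more can reduce the total mass released. The particles probably dissolve faster than the drug escapes, so that it precipitates within the gel.

Consider also a protein examined by nuclear magnetic resonance. When its molecules clump, the signals from their rigid cores broaden away, and a folded protein looks unfolded. Dilution with mild detergent can restore them. In each case, material is present but goes uncounted.

**Exercise**

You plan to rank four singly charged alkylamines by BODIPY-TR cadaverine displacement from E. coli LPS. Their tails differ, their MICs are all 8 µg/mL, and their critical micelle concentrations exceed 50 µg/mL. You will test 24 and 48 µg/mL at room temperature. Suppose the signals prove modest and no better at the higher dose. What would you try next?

**Solution**

The amine dose corresponds to the film's loading, and displaced probe to the protein that is present but unseen. A modest signal could therefore conceal strong binding, and the best binder might rank last.

Dilution carries over as a remedy. Added detergent does not, because micelles are the suspected culprit here: those formed from amine and LPS probably gather the probe until it quenches itself. The decline can start at twice the MIC and at half the pure compound's critical micelle concentration, and LPS-free controls can miss it.

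Repeat at 1, 2, 4 and 8 µg/mL, keeping LPS, probe and timing unchanged. Substantial displacement is possible by 2 µg/mL. Report any declining points but omit them from fits, and rank the rising portions at equal molar concentrations.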